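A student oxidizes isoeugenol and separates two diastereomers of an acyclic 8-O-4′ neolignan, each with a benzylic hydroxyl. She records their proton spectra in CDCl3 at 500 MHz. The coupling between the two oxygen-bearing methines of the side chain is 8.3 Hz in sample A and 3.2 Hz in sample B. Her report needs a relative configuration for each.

**1. When does this coupling fail to distinguish threo from erythro?**

It fails for acyclic 8-O-4′ stilbene dimers in DMSO-d6, where both isomers give roughly 6 Hz. Those pairs need a comparison of carbon shifts, checked by couplings in acetone-d6.

**2. Does that concern apply to her samples?**

It does not. She measured ordinary neolignans in chloroform, the conditions for which the customary coupling rule holds.

**3. What should she report?**

The rule gives 7–9 Hz for threo and 3–4 Hz for erythro, so A is threo and B is erythro.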